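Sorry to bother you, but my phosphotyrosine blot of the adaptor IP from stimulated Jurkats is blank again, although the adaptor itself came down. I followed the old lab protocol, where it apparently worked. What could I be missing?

The likeliest problem is that phosphatases are stripping the adaptor during lysis and IP, often because the vanadate is missing or wasn't activated. Fluoride and glycerophosphate won't protect phosphotyrosine. Make a new sodium orthovanadate stock, adjust it to pH 10 and boil until colourless, repeating until the pH holds. Add it at 1 mM to both lysis and wash buffers just before use, keep everything cold and limit the IP to two hours.

Next I'd suspect the stimulation. Assuming you use anti-CD3, many adaptors peak within one or two minutes and then fade. Rest the cells without serum for 30 to 60 minutes, then stimulate 10 to 20 million per IP at 37°C with 5 to 10 µg/ml OKT3, crosslinking if needed. Try 0, 1, 2 and 5 minutes, stopping with ice-cold 2× lysis buffer so you lose no time spinning. Jurkats can lose surface CD3 in long culture, so thaw an early vial if yours are old.

Detection is the other possibility. Use 3 to 5% BSA in TBST for blocking and antibody dilution, since milk can interfere, and probe with fresh 4G10 or a similar antibody before reprobing for the adaptor.

Before doing another IP, blot whole lysates from unstimulated, stimulated and pervanadate-treated cells (100 µM, freshly made from vanadate and hydrogen peroxide, for five minutes). Include stimulated cells lysed directly in hot sample buffer. If even pervanadate gives nothing, suspect the antibody or blotting. If only pervanadate works, fix the stimulation. If induced bands appear with hot sample buffer but not your usual buffer, you are losing them during lysis.

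If the lysates look good but the IP stays blank, your IP antibody may favour the unphosphorylated adaptor. Pull down with anti-phosphotyrosine and blot for the adaptor instead, or use a site-specific phospho-antibody directly on lysate, which works well for LAT and SLP-76.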